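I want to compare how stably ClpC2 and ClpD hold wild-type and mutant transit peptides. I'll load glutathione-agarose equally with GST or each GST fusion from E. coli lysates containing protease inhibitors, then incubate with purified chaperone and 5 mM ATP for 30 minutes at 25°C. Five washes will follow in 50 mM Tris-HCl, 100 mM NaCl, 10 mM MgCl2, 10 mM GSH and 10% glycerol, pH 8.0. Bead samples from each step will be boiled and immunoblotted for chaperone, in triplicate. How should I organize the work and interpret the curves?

GST binds the beads through immobilized glutathione, and free GSH competes for that site. Your wash, with 10 mM GSH at pH 8.0, is a standard elution buffer. It will strip the bait along with bound chaperone, so even stable complexes will give falling curves that mainly measure elution.

Omit GSH, substituting 1 mM DTT if you need a reductant. Keep wash times and volumes identical, save the supernatants, and probe each bead sample for GST as well as chaperone. Subtract the GST-only background, normalize to retained bait, and plot the fraction of starting signal across triplicates. With bait levels steady, a faster decline then means a less stable complex.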